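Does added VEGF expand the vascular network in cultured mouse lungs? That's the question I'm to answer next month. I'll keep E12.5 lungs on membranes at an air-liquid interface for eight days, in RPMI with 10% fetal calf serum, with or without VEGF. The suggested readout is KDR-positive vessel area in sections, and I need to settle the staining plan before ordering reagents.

KDR doesn't reproduce its in vivo pattern after this much culture, even in untreated lungs, although the size of the mismatch hasn't been measured. I could therefore misread KDR area as vessel growth or loss. EMCN still labels endothelium much as it does in vivo.

Before comparing treatments, I'll stain both markers on several independent untreated explants and on uncultured E14.5 and age-matched lungs, with identical processing, one staining run and blind scoring. A marker must label vessels in explants and uncultured lungs alike. I'll order EMCN and, provided it passes, use it to measure the network.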